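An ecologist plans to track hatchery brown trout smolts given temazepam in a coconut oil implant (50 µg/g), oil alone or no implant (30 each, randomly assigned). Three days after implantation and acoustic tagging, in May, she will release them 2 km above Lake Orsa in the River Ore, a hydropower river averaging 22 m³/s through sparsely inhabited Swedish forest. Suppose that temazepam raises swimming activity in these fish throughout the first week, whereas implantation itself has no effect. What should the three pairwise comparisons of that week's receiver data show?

Oil versus no implant isolates implantation, temazepam versus oil isolates the drug, and temazepam versus no implant combines both. Could temazepam already in the river dose the controls and erase the contrast? That would require substantial wastewater input, whereas a sparse population's sewage diluted into 22 m³/s should give negligible exposure beside an implant. The randomized groups also share the same tagging and river flows.

Allowing for sampling noise with 30 fish each, the receivers should show more movement in the temazepam group than in the oil group, a similar excess over the unimplanted group, and no systematic difference between the two controls.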